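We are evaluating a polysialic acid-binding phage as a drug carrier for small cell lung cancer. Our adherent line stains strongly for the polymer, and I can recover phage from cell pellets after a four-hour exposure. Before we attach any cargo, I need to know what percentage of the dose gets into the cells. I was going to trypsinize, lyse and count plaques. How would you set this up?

Add a displacement step before harvesting. Trypsin detaches cells, but you cannot rely on it to inactivate the phage coating them, so a carrier that merely sticks could look excellent. Even proteinase K may leave survivors, while acid risks both cell damage and incomplete stripping.

Rinse twice with medium, then apply three fresh changes of medium containing 1 mg/mL polysialic acid, each for five minutes in the 37 °C incubator. The free polymer takes up the phage's binding sites, and five PBS washes carry the phage away. Now trypsinize, pellet and wash twice more. Lyse one set of cells and keep a matched set whole in every run.

Percent internalized = 100 × (lysed PFU − unlysed PFU) / input PFU.

If the whole cells give more than a small share of the lysate count, add rounds or competitor. Experience comes from a single neuroblastoma line, so test your cells by loading them at 4 °C, where they should strip to background. Also make sure your lysis buffer leaves the phage infectious.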